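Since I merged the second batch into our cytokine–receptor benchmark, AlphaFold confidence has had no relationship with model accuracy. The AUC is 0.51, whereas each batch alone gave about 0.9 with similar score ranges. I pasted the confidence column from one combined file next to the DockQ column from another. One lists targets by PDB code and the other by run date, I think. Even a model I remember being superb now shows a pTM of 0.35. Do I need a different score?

No, your score is probably fine, and the rows are almost certainly mismatched. If one file is ordered by PDB code and the other by run date, pasting the columns together gives each model someone else's confidence. That produces an AUC near 0.5, whereas two batches that each give 0.9 over similar score ranges should still perform well when pooled.

The quickest check is to open the original AlphaFold score file for that superb model and compare its pTM with the 0.35 in your table. Do the same for a few others from each batch. You can also split the merged table by batch and recalculate the AUCs. If they no longer give about 0.9, the merge is at fault.

Rebuild the table from the original outputs, joining on a unique identifier made from batch, PDB code, chain pair, model number and seed. PDB code alone won't do if you have several models per target, and sorting both files and pasting again will fail if either has a missing row. In pandas, use merge with how="outer", validate="one_to_one" and indicator=True, which will expose duplicates and unmatched entries. Standardise the case of the identifiers and import them as text, because Excel can turn PDB codes such as 1E10 into numbers.

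If a correct join doesn't restore the AUC, check that ranked filenames haven't been confused with model numbers, that both batches use the same confidence metric, and that DockQ used the right chain mapping and the same success threshold, usually 0.23. Chain mapping deserves particular care when a cytokine binds several receptor copies.

Once repaired, the pooled AUC should return to around 0.9. Have one script write the model path, confidence and DockQ into the same row for future batches, and regenerate any plots or cutoffs that came from the pasted table.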